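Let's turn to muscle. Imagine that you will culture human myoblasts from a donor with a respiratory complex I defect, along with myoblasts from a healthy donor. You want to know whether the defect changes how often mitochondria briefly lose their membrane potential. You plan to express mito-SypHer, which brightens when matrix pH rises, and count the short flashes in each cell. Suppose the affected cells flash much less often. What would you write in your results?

So far, you can write only that you detected fewer flashes. A flash count depends on how often mitochondria depolarize and on what fraction of those events give a visible pH rise. We call that fraction coupling.

Coupling can collapse. Knock out the fusion protein OPA1 in cultured mouse embryonic fibroblasts, and detectable flashes nearly vanish while depolarizations carry on at about the usual pace. Different labs have obtained different results, and whether a respiratory defect lowers coupling in myoblasts isn't established. If it does, you could call these mitochondria unusually stable when they are nothing of the kind. So you measure it in your own dishes.

First, add the potential dye TMRM. Fibroblasts are imaged with 20 nM and HeLa cells with 4 nM, so try that range and confirm a usable signal in myoblasts. Excite SypHer at 488 nm and TMRM at 561 nm, recording them together at 37°C and roughly one frame per second.

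Second, and this matters most, find your events with the pH channel hidden. You want sudden TMRM losses that recover. Try a threshold based on baseline noise, throw out focus shifts, and gather a few dozen events per donor. If you can hardly find any, make sure that the dye loaded and the mitochondria are polarized before calling the events rare.

Third, reveal SypHer. For each event, look for a rise in the same place, initially allowing one frame between onsets.

Fourth, calculate depolarizations per cell per minute, and divide the events with flashes by all events to get coupling. Your benchmark is the healthy myoblasts, whose coupling you have just measured.

If coupling is high in both cultures, use flash counts under these conditions. If it is low or unequal, compare depolarization depth, resting TMRM, resting pH and the probe's response range before offering an explanation. Report both numbers, and answer the frequency question from TMRM.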